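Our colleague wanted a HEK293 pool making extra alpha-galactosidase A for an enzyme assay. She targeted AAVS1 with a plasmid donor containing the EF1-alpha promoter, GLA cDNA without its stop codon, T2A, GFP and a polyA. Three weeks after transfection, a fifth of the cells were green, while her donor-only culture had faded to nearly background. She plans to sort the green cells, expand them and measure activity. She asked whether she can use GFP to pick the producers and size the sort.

She can, and her plan should go ahead.

GFP becomes a doubtful guide when a promoterless cDNA relies on a gene's native promoter and a separately driven reporter sits just behind it. The reporter then shines regardless of the cDNA, and its promoter may suppress the native one even across a polyA. At some loci, many cells can be green while essentially none make the intended protein.

Her construct has one promoter, placed ahead of one reading frame. Ribosomes translate GLA before reaching T2A and GFP, so fluorescence reports translation of the message she cares about. There is no second cassette downstream, and she does not depend on the native promoter. The faded donor-only culture also shows that leftover plasmid contributes little signal.

The ordinary procedure is appropriate:

1. Prepare a single-cell suspension, filter it and add a viability dye.
2. Gate on live single cells, setting the GFP boundary with untransfected cells and checking it against the donor-only culture.
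3. Calculate the input as the number of producers wanted, divided by the GFP-positive fraction and by the sorter's expected recovery. For 200,000 producers at a fraction of 0.20, assuming half are recovered, she needs two million live cells.
4. Collect the green cells into complete medium and rerun a small sample to check purity.
5. Expand the pool, confirm that it remains green and freeze early vials.
6. If she intends to describe the pool as targeted to AAVS1, run the usual junction PCR with one primer outside the homology arm, since this cassette can also express from a random insertion.
7. Perform her planned activity assay, normalizing to total protein and including parental cells, which make some enzyme of their own.

She has no reason to rebuild the donor or postpone the sort.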